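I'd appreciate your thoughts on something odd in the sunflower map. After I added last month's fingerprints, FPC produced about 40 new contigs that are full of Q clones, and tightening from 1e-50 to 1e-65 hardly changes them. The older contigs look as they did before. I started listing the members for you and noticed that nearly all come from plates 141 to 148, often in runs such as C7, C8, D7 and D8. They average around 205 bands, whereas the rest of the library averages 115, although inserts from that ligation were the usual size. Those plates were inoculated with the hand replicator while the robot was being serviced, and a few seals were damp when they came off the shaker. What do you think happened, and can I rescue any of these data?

Those plates almost certainly have cross-contaminated wells, from wet seals or the hand replicator. Two BACs per well explains the 205 bands, and neighbours sharing DNA will match at any sensible cutoff.

Remove plates 141 to 148 and rebuild at 1e-50 from your previous version plus the unaffected new plates. Mixed fingerprints can't be reliably separated, but you can restore those with normal band counts and no strong match to nearby wells.

The clones should be recoverable. If the source plates are clean, reinoculate by robot with less medium and refingerprint, testing a dozen affected wells first. If those still look mixed, streak them and fingerprint two to four colonies each, or skip them if coverage is ample. Flag any end sequences or marker hits from the same cultures too.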